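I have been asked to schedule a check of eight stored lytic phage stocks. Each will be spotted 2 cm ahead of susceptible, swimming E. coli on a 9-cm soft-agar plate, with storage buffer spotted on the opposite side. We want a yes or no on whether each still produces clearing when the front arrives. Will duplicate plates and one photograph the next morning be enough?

The buffer might inhibit growth by itself, but the opposite spot would expose that.

I do notice that I am taking an early snapshot of a pattern that can later reshape itself. Killing leaves attractant behind, and with enough time and distance this draws the flanking fronts together, reducing a widening sector to a thin travelling infection. Anyone projecting long-term clearing from a small plate would overestimate it.

My question, though, is only whether clearing happens at the encounter. A sector that would close 15 cm out and one that would widen forever both count as yes. Nothing that the fronts might do farther on can change the score.

I will pour sixteen standard plates, inoculate them late in the afternoon and photograph them in the morning. A stock passes if both plates show clearing at the phage spot and none at the buffer spot, and I will repeat any pair that disagrees.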